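Anything that interferes with producing a signal can make an abundant target look scarce. Cells carrying a luminescent DNA damage sensor, for example, can go dim under heavy peroxide treatment even though the molecule it detects is present. Oxidation of the readout is suspected. The general point is that the treatment has its own route to the detector.

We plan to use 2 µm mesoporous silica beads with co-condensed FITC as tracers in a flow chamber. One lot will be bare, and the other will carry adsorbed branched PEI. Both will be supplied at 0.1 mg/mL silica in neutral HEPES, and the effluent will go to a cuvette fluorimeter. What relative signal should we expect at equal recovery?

An additive with access to the label may change its output, so equal recovery needn't give equal light. PEI stands where peroxide did, and dimmed beads would be scored as lost in the chamber.

Suspect a weaker coated signal, despite the positive charge. PEG-PEI dims comparable nanoparticles roughly 5- to 20-fold, possibly by acidifying the dye's surroundings, but larger beads with plain PEI need their own check.

1. Wash both lots identically, keeping supernatants to check dye loss.
2. Measure the blank-subtracted brightness ratio at equal silica concentration.
3. Make standards from each lot's dosing suspension.
4. Rock standards and effluents overnight in 1 M NaOH, and confirm dissolution.
5. Read each effluent against its own standards at 490/520 nm.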